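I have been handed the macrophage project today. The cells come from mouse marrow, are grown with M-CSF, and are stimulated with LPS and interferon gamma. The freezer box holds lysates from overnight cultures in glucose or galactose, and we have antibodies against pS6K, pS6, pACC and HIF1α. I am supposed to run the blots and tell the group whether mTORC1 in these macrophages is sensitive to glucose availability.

Cells fed galactose can have very little glycolysis and still have plenty of energy. Activated dendritic cells manage it because their nitric oxide production stops and respiration recovers. Their AMPK remains inactive, so mTORC1 carries on. My macrophages also make nitric oxide, which means unchanged pS6K in the frozen samples would not justify calling them insensitive. Nor would HIF1α help me, since it can vanish while mTORC1 is working.

So I need fresh cultures in which I simply take glucose away. I will activate for 8 hours, wash, and offer 10, 5, 2, 0.5 or 0 mM glucose as the only sugar, using dialysed serum. Separate wells will get 10 mM galactose, or full glucose with 20 nM rapamycin. Roughly 20 hours on, I will count live cells and probe all four targets.

My answer will come from whether pS6K and pS6 decline along the titration. The galactose pattern rests on one dendritic cell system, so I must check pACC in that lane before assuming macrophages compensate too.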